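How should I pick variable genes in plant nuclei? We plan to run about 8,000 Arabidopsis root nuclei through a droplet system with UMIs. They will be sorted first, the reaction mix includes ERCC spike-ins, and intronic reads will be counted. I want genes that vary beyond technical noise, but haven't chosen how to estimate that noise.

Best answer: Your handiest yardstick is made of different stuff from what you want to measure. A threshold established under one set of circumstances builds them in, and can be far too harsh elsewhere. A dose of the oxidant diamide that only delays Bacillus in broth can prevent every colony on agar, probably because scattered cells cannot use it up collectively.

Your broth would be the spike-ins. In droplet controls they can scatter much more than endogenous transcripts, and nobody knows why. A curve fitted to them could reject real root markers, especially abundant ones. Results vary between labs, and for plant nuclei this is only a suspicion.

I would start from the fact that endogenous genes in such controls can be almost Poisson once depth is allowed for. Leave out the spike-ins and fit no overdispersion. Total each nucleus's endogenous counts, N. For a gene with counts k in n nuclei, calculate M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Rank by V/M, taking the cutoff from simulated Poisson counts with mean N × M. Before trusting it, run droplets of well-mixed root nuclear RNA. They won't reveal uneven lysis, but if the baseline suits your chemistry, their genes should give ratios near one.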